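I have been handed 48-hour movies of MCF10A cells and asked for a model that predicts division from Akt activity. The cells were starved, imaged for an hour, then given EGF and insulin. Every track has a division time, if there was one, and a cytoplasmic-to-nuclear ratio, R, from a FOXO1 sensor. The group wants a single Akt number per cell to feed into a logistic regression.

Ordinarily I would use the initial peak height, but that would credit Akt with export it probably did not drive. Under these conditions the sensor needs about an hour to become specific. Even fully inhibited cells should rise briefly before settling low, and subtracting a baseline leaves that rise intact.

My predictor will therefore be a later median. Ninety minutes is a reasonable earliest start, but strong stimulation can compress differences for 4-8 hours, so I will use 8.5-40 hours. I must also cut each dividing cell's trace about 75 minutes before its sharp mitotic drop. Otherwise, changing cell shape leaks the outcome into the predictor.

Before fitting, I need matched wells: unstimulated, and stimulated after vehicle, MK2206 or ipatasertib. From population median changes from baseline, I will compute f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t). It should stay near zero for both drugs across my window.

Even with a clean score, I expect dividers and non-dividers to overlap substantially, so I should promise only a modest predictor.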